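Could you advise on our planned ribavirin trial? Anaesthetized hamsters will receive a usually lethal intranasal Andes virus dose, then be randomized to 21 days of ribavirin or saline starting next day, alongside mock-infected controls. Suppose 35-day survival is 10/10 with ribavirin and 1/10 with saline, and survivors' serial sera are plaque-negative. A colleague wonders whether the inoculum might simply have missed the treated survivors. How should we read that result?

I can see why missed dosing comes to mind: nasal inoculum can be swallowed or sneezed out, and plaque-negative sera don't prove exposure. But the animals are inoculated before randomization, so delivery failures should fall into either arm by chance. Nine deaths among ten controls suggest a failure rate of roughly 10% at most as a point estimate. One or two treated animals might have been missed, but explaining the result requires nearly all of them. If the drug did nothing, the chance of ten of the eleven survivors landing in its arm is about 6 in 100,000.

Negative sera also fit early suppression of replication, and plaque assays can miss low viraemia. Could treatment merely postpone death? Follow-up extends about two weeks beyond dosing, which makes a brief delay unlikely, although it can't exclude later relapse.

I would read this as strong evidence that ribavirin started one day after exposure prevents lethal disease through day 35. Antibodies to nucleocapsid in survivors would confirm infection individually, though very early suppression could blunt seroconversion. The result would not establish sterilizing protection or efficacy once illness has begun.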